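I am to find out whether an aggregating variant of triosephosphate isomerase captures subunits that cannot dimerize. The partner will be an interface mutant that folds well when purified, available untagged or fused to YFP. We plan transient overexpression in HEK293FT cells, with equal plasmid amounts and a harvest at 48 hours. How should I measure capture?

My partner has lost a surface contact that it normally keeps, and its good reputation comes from a test tube. A protein altered like that may turn insoluble unaided when cells make lots of it, producing the very signal that capture would produce. If I simply spun detergent lysates, I could credit the aggregating variant with material that would have pelleted anyway.

For this enzyme, that is only a suspicion, but it does happen with SOD1. The untagged F50E/G51E monomer is nearly native when purified, yet about as detergent-insoluble as the ALS mutant A4V after 48 hours of overexpression in these cells, probably in part through lost dimer stabilization. Fluorescent fusions of the human monomer still look soluble, so an even YFP glow won't clear my construct either.

I'll first express the untagged partner alone, at the intended dose and harvest time, with the detergent I mean to use. I'll divide pellet signal by supernatant signal, beside wild-type enzyme and the aggregating variant. Only if the partner sits near wild type will I use its appearance in the pellet to measure capture.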